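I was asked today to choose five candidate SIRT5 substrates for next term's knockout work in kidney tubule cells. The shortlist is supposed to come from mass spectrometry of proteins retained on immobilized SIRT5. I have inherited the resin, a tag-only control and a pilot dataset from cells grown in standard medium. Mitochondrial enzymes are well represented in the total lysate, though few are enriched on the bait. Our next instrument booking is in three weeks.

Before I rank anything, I need to consider what the beads had available to bind. SIRT5 was active in those cells until harvest, so its best substrates may have been the most thoroughly deacylated. They would look plentiful in the lysate yet might barely stick. A shortlist from this pilot could favor partners that bind regardless of acylation, and we would spend a term on the wrong knockouts.

I need modified protein to build up before I break the cells, since spiking the buffer won't put anything back. I'll start with 10 mM nicotinamide for 24 hours and grow vehicle dishes alongside. Each lysate will go onto bait and tag-only resin overnight at 4°C with no added NAD⁺. I'll also submit both inputs, so that increased abundance doesn't pass for increased binding.

Support for this is thin and comes from another sirtuin. I'll first check viability and immunoprecipitate a couple of candidates to see whether acylation rises, probing several groups, including succinyl, and adjusting the exposure if needed.

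Proteins with higher bound-to-input ratios after treatment will get priority. Nicotinamide inhibits sirtuins broadly, so I want direct deacylation assays before we call any of them SIRT5 substrates.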